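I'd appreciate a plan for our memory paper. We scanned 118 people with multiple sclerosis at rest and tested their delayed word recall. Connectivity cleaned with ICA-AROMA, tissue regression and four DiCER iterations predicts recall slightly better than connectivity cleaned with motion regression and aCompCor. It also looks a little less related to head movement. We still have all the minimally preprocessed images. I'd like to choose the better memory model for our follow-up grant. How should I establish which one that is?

First find out whether the advantage survives reprocessing. ICA begins from a random guess, so AROMA removes different components on each attempt, and DiCER compounds the differences. Having 118 patients won't protect you. Mean motion-connectivity correlation could move by around a tenth, and prediction correlations by a few hundredths. Those sizes rest on limited single-band data, so obtain your own as follows.

1. Keep the patients, input images, parcellation, DiCER settings and cross-validation splits identical throughout.
2. Make about ten AROMA versions of every scan, saving the different seeds. Make sure the decompositions actually differ.
3. Take each version of the cohort through new tissue regression, new DiCER estimation, filtering, connectivity and model training. This is the essential work. Don't blend the connectivity matrices, or you'll be testing a different pipeline.
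4. Within each version, correlate every edge with mean framewise displacement across patients. Summarize these QC-FC values by their signed mean and median absolute value, and record recall accuracy.
5. Present the mean and range of all three quantities. Divide each standard deviation by the square root of the number of versions, and add versions until that error is well below the gap between pipelines.
6. Set your single aCompCor result, which is deterministic, against those ranges. If it sits inside, say that the winner depends on the run.
7. Bootstrap patients, paired across pipelines, to get an interval for the run-averaged difference. Bootstrapping only your present output would miss the ICA variation.
8. For every version, check the rank correlation of QC-FC with inter-regional distance, and how well known networks are preserved. Examine one through five DiCER iterations, since more can tighten QC-FC while harming distance dependence, stability and prediction.

Put both the average and the range in the grant, because a follow-up that processes its scans once is exposed to the entire spread.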